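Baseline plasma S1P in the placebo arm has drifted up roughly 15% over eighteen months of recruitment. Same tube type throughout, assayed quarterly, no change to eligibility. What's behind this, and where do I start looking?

Assay drift is the likeliest cause, particularly from the calibrator. These are baseline samples, so check the active arm too, through an independent statistician if you're blinded. Both arms should show the same rise, and one confined to placebo suggests chance or uneven site or batch allocation.

1. The calibrator may have lost strength or changed lot. S1P dissolves poorly and sticks to surfaces, and a weak standard makes every sample read high. QCs made from the same stock will hide this. Compare it with a fresh, independently prepared standard, and switch to single-use aliquots.

2. Blood processing may have slipped. Longer waits before spinning let red cells release S1P, while gentler spins or closer pipetting leave more platelets. Long, hard spins of citrate blood may also raise S1P slightly, though not in every lab, so test any changed setting on split blood. Check processing times, haemolysis, staff and centrifuge changes, then retrain to a fixed time limit and a double spin.

3. The participants may have changed despite identical criteria. Look for new sites and shifts in sex, HDL cholesterol, albumin, haematocrit, platelet count or season, and adjust for these in the analysis.

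Start by plotting individual values against collection date, marked by assay batch and site, alongside any long-running plasma QC. Steps between quarters suggest the assay, while a rise at one site suggests handling or recruitment there.

The deciding experiment is to rerun about ten unthawed aliquots each from early, middle and late recruitment, randomised in one batch with fresh calibrators. If the trend disappears, it was analytical. If it remains, it's in the samples, so work through processing and participants. Storage loss is unlikely to explain the original trend, since quarterly testing kept storage times similar, but confirm the early aliquots stayed at minus 80 °C.

For assay drift, ideally reassay everything with each participant's visits together. If plasma is short, use bridging samples to estimate batch corrections. Handling effects can't be assayed away, so adjust for site and processing time. From now on, put the same pooled plasma in every run.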